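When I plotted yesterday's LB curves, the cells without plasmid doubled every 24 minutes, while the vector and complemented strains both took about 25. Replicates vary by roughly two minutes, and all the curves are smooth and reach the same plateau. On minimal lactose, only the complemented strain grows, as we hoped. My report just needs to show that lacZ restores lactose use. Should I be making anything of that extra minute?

No. A one-minute difference is within your two-minute replicate variation. Even if it were real, the vector and complemented strains match, so it would suggest a slight cost of carrying the plasmid, unrelated to lacZ.

Make the minimal lactose result your main figure, since growth with lacZ and none with the empty vector is the evidence you need. For the LB control, you could write, "All three strains grew similarly in LB (doubling times of about 24 to 25 minutes), but only the complemented strain grew on minimal lactose, showing that lacZ restores lactose use." Add the number of replicates and their spread, and you're ready to write it up.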